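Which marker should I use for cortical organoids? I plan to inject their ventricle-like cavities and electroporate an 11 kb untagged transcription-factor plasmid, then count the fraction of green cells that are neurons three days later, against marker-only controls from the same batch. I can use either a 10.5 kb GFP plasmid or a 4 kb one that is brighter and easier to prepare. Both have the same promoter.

Best answer. Batch variation is what everyone raises with organoids, but your controls already share a batch.

Think instead about the journey: marker and effector must each cross a wall of cells under a voltage. If that wall resists DNA as agarose does, length will determine how far each gets, and a marker is trustworthy only over the range that they share.

In your organoids, progenitors line the cavity and differentiating cells lie farther out. The 4 kb marker could reach outer cells that the transcription factor misses. You would count them as treated, although they were already becoming neurons and never received it. Any real effect on fate would look smaller.

In embryonic mouse cortex, the smaller of two plasmids does label an extra group of earlier-born, deeper neurons, while the larger is skewed toward later-born, superficial ones. That is the reverse of the dilution prediction, and mobility is the likely cause. For organoids, treat it as a suspicion.

I'd take the 10.5 kb marker, and stain for GFP if it's dim. Mix it with the effector at roughly equal mass, which here is nearly equimolar. Run both uncut and remake either if it's largely relaxed, although the evidence for supercoiling is thinner than for size. To check your system, pair each marker with an 11 kb red reporter and measure distances from the lumen once expression appears. If sieving operates, the short marker should give an outer green-only fringe, and the long one should not.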